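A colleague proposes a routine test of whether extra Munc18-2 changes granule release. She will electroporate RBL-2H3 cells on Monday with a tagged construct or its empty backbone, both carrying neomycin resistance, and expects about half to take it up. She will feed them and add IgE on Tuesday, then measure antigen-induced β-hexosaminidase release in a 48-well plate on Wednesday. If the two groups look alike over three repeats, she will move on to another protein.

Wednesday's wells will hold expressing and nonexpressing cells side by side, all secreting into the same buffer. The plate reader cannot tell their contributions apart, so similar readings would be weak grounds for dropping Munc18-2. Overexpressed Munc13-4 hardly changes release under these conditions, yet clearly boosts it after a single day of G418.

The main revision therefore belongs on Tuesday. At 24 hours after electroporation, she should feed both groups with medium containing 0.6 mg/ml G418 and leave it on until 48 hours. Selection is easily dismissed as something for stable lines, but this short exposure raises the proportion expressing EGFP from about 50% to about 90%. It does not guarantee a Munc18-2 phenotype, though it should give a real one a better chance to show.

The rest of the week needs only small adjustments. Before Monday, she should make certain that the resistance gene in each plasmid has a mammalian promoter. On Monday, she should use no less than twice her customary number of cells, since the number left after treatment is unsettled. On Tuesday, the empty-backbone dishes must get exactly the same drug exposure and IgE as the construct dishes.

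On Wednesday, she should wash, count viable survivors and put equal numbers into the wells, keeping some to stain for the tag. Alongside stimulated and total activity, she should measure release without antigen. Treated controls still degranulate, and their background is usually less than 3% of total over 20 minutes. If staining shows little enrichment, she should titrate the drug or improve electroporation before believing a null result.

Her report can offer the loss of untransfected cells as the likely reason selection helps. It should also allow for higher plasmid load or expression in survivors, and make no purity-based correction.

I recommend going ahead once Tuesday's G418 is added for both groups.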